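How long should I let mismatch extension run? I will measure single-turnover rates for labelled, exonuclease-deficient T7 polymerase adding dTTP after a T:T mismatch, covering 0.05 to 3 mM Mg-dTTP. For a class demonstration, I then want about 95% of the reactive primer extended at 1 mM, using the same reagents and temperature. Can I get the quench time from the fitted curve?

Use the fitted hyperbola directly. Calculate k = kmax × 1 mM/(Km + 1 mM), with Km in millimolar. For a single exponential, the fraction of reactive primer extended is 1 − exp(−kt), so 95% takes about 3/k.

You would need more evidence if you wanted to turn the midpoint into a binding affinity. In this very reaction, it is over ten times the net Kd measured with a dideoxy primer, although the hyperbola fits well and nucleotide leaves quickly. An affinity claim therefore needs a separate binding measurement reconciled with product formation.

Your question only asks the curve to predict a rate, at a concentration inside the measured range and under unchanged conditions. That prediction holds whatever molecular steps set the midpoint, and a binding titration would not improve it.

Remember that 95% refers to the fitted product amplitude, since some primer may never react. Set up the demonstration at 1 mM and quench at 3/k.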